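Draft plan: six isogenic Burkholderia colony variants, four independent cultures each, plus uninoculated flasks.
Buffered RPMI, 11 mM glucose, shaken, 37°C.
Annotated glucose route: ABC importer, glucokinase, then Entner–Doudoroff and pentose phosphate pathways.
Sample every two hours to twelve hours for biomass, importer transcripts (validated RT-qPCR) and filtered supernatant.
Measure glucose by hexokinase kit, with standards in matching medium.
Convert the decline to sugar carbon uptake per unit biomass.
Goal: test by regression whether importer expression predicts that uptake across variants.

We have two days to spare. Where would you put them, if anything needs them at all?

The regression treats glucose lost from the medium as carbon taken into cells. The hexokinase kit, however, reports only how much remains as glucose, so the comparison holds only if the variants do not differ in some other way of removing it.

Evaporation and abiotic loss are covered by the uninoculated flasks, and medium effects on the assay by the matched standards. Buffering limits pH differences, biomass is measured throughout, and the transcript assay is validated. None of these needs the spare time.

A biological alternative remains. Many Burkholderia oxidize glucose in the periplasm to gluconate and then 2-ketogluconate, which can accumulate in the medium and be imported later through separate transporters. Shaken cultures with 11 mM glucose could readily support this, and annotation of an ABC importer and glucokinase does not exclude it. Neither acid registers in the hexokinase assay, so carbon still outside the cells would be counted as uptake. Sterile flasks cannot reveal this, and the buffer could hide the acidification.

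Being isogenic does not ensure that the variants oxidize glucose equally, because colony variants often differ broadly in regulation and metabolism. A strongly oxidizing variant with little importer expression would appear to take up sugar rapidly. With only six variants, one such point could erase or reverse the slope, and replicate cultures would simply reproduce the error.

The two days should go to measuring gluconate and 2-ketogluconate in filtered supernatants from a pilot of all six variants, sampled early, midway and at twelve hours, since accumulation may be transient. Chromatography against standards in RPMI would serve. If both acids are negligible relative to the glucose decline, that decline is a reasonable measure of carbon uptake and the plan can proceed unchanged. If they are substantial, measure them throughout the main experiment and subtract their carbon from the glucose carbon lost before fitting the regression, treating the remainder as total uptake by all routes.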